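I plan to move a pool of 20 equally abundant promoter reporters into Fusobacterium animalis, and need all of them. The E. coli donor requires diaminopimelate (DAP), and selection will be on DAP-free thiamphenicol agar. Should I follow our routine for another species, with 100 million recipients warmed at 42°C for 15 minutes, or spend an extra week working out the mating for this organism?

Donor overgrowth is the usual fear, but your donor cannot grow on plates lacking DAP.

My concern is that both the pretreatment and the scale come from a different organism. The stress that improves mating varies between bacteria, so an imported routine can leave you at the untreated rate. For F. animalis that is just 10^-8 to 10^-7 per recipient, and your heat step has no demonstrated benefit. Expect one to ten colonies, with at least half of the reporters missing.

Take the week, and begin with ethanol. Put only the recipient in 12% (vol/vol) ethanol for 15 minutes, and wash it before adding donor. This raises efficiency about fourfold, though the evidence covers one strain and the mechanism is unknown. Compare it with heated and untreated portions of several independent cultures, counting survivors and total transconjugants.

Then set the scale. A 95% chance of recovering all 20 reporters takes about 120 independent transconjugants, or 1.2 to 12 billion untreated recipients. Reduce that only by the gain that you measure, allow extra for sibling colonies, and genotype to confirm the full set.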